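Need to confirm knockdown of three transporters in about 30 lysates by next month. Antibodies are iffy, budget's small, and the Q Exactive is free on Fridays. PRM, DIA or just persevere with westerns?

Go with PRM. Three known targets in thirty lysates should fit into three or four Fridays, and it gives you the sensitivity to measure what remains after knockdown.

1. Pick three unique peptides per transporter using published assays or PeptideAtlas. Aim for 8 to 18 residues, avoiding transmembrane segments, methionine and glycosylation sites. Add two or three reference proteins, including a membrane protein such as Na/K-ATPase.
2. Order crude heavy peptides today if the price and delivery time allow. They confirm peak identity and are adequate for relative quantification. Otherwise, go label-free and match against library or Prosit spectra.
3. Digest 20 to 50 µg of protein using SDS with SP3 or S-Trap cleanup. Avoid boiling, which can aggregate transporters.
4. Spend the first Friday on control lysate with unscheduled PRM, splitting the list across injections. Start with 1 µg on nanoflow, a 30 minute gradient, 35,000 resolution, a 1.6 m/z window, AGC 2e5, 110 ms maximum injection time and NCE 27. You want control signals around ten times your quantification limit to measure 90% knockdown.
5. Run the samples over the next two Fridays, scheduled to give about ten points per peak. Keep each knockdown with its control on the same day, include a pooled QC, and put blanks after controls, because carryover looks like residual protein.
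6. Sum three to five clean fragments per peptide in Skyline, normalise to the references and report percent of control. A dilution series of control digest checks linearity and lets you report missing peaks as below a stated limit.

If the controls are too weak on that first Friday, try one injection at a direct collision energy (CE, rather than NCE) of 10 to 12 for any doubly charged, arginine-terminated peptides near m/z 400 to 460, which NCE 27 may overfragment. If you still need more signal, prepare crude membrane fractions from fresh cells. If that fails, use qPCR plus a transport assay.

DIA is the better choice only if the transporters are abundant and you also want to see compensatory changes. I'd keep a western only where the antibody gives a band that disappears in a known negative sample.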